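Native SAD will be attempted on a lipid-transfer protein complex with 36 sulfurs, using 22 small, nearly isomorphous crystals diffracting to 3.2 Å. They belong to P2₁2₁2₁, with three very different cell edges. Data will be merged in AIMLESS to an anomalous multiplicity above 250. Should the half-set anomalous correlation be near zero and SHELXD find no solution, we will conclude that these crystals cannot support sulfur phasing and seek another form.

Inconsistent indexing is an obvious concern when pooling crystals, but this lattice presents no ambiguity. The difficulty is that the proposal reads a null result as a property of the specimens, when a minute effect has passed through just one method of combining them. If that method leaves systematic errors as large as the effect, heavy replication can still yield nothing.

The effect in question is a Bijvoet difference of roughly 1%. AIMLESS can produce exactly the stated outcome from crystals that are adequate for phasing, probably through residual scaling error. The result would show only that this merge failed, and a usable crystal form might be abandoned.

The applicants should first merge all the unmerged data in phenix.scale_and_merge, with Friedel mates separate. Its local scaling and anomalous weighting can turn a failed search into a nearly complete substructure, although the evidence is narrow, it is unclear which feature helps, and XSCALE remains untested here. They should then repeat SHELXD with up to 10,000 trials, looking for a separate group on the CCall against CCweak plot. Only if that also fails should they collect longer low-dose sweeps or seek new crystals.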